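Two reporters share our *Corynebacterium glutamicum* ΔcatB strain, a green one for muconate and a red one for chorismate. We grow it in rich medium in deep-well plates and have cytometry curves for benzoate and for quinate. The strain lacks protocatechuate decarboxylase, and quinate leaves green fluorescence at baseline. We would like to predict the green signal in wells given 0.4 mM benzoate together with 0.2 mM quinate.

Expect more green than the benzoate curve predicts. To see why that curve is insufficient, write mean fluorescence as

F(a, b) = c(b) + g(b)r(a).

Here a is benzoate, b is quinate, c is background, and r is the benzoate response, with r(0) = 0. The gain g collects the effects of uptake, enzyme regulation and physiology at the chosen doses, with g(0) = 1. Four feeds give four equations:

F_none = c(0)

F_A = c(0) + r(a)

F_B = c(b)

F_AB = c(b) + g(b)r(a).

Only the last contains g(b). Quinate can therefore be silent alone, have no route to muconate, and still multiply the response. Solving for the gain gives

E = (F_AB − F_B)/(F_A − F_none).

Independence means E = 1. In this background, even 0.1 mM quinate enhances the signal, so measure E as follows.

1. Choose unsaturated doses in the final strain, since pairing sensors can narrow both ranges and a plateau hides gain. Track growth, which benzoate above about 1 mM can reduce.
2. Run all four feeds in biological replicates, reading both colors per cell. This is the essential step. Compare E − 1 with replicate scatter, then titrate quinate downward.
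3. Repeat with the muconate sensor alone. The enhancement should persist, because it does not need the red reporter.
4. Delete qsuB and repeat the four feeds. QsuB sends quinate carbon to the protocatechuate branch of the β-ketoadipate pathway, whose catechol branch receives benzoate. Expect E to return to about 1.
5. Recalibrate both sensors in the mutant. The benzoate response should change little, while the chorismate response to quinate should rise.

The gain does not distinguish regulatory crosstalk from a metabolic benefit, and only HPLC or LC-MS can show whether muconate itself increased. Support is limited to fluorescence from this pair and host in rich medium, so determine the size in your own plates.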